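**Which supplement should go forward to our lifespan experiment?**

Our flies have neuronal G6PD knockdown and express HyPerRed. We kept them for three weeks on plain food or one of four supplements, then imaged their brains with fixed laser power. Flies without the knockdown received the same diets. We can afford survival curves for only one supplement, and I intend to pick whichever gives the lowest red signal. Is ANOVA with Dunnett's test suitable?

**Accepted answer:** Your selection rule could pick the worst supplement, whatever test you use. HyPerRed can stop fluorescing after prolonged impairment of antioxidant metabolism, to a greater extent than in normal old flies. An ineffective diet might leave brains dark, while a helpful one might preserve the sensor and look brighter. That second possibility is conjecture, since the fading is poorly characterized and its redox cause is unconfirmed.

Validate every combination of genotype, diet and age using siblings. Their signal should exceed that of sensor-free brains, climb with 600 µM peroxide, and fall with subsequent 10 mM pyruvate. Adjust those larval, permeabilized-tissue conditions as necessary. Give the number of dark brains per group and mark them unmeasurable. Simply discarding them would bias the ranking, so if any group fails, repeat the comparison earlier, starting near day five.

For the three-week endpoint, immunostain fixed brains for 4-hydroxynonenal and divide by N-cadherin within one consistent region. Confirm that the knockdown increases this damage score on plain food. Then advance the supplement that best reduces it, ideally one that also lessens neurodegeneration.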